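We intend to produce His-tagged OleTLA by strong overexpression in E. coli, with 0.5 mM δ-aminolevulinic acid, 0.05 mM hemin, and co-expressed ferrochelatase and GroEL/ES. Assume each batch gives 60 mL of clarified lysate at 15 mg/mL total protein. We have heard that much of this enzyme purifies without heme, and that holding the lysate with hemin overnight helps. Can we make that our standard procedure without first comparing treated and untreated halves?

Yes, you can. The reasoning starts from the fact that heme-bound yield equals the amount of enzyme recovered times its occupancy, the moles of heme per mole of enzyme.

Strong expression makes the first factor large, while the cell's heme supply caps the second. Even in a culture supplemented like yours, OleTLA reaches only about 0.5. A nickel column selects for the tag, so it collects loaded and empty molecules together.

Incubating the lysate with hemin moves occupancy to about 0.75, most likely because empty enzyme takes the cofactor into its normal site. Heme-bound yield rises about 1.5-fold, in line with 0.75 divided by 0.5, and the treated enzyme is active. The remaining quarter stays empty for reasons that are unclear, and a second exposure after purification does not fill it.

The dose is 0.02 mg hemin per mg total lysate protein. For you, that is 60 mL × 15 mg/mL × 0.02, or 18 mg.

One workable sequence is to grow the cells as planned and lyse them in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole at pH 8.0. Spin, add polyethylenimine to the supernatant at 0.1% (v/v), and spin once more. Now add the hemin and wait 16 hours. It is worth trying hemin freshly dissolved in dilute NaOH and added drop by drop, followed by a pH check and mixing at 4 °C away from light. Pellet any solids, bind to Ni-NTA, wash at 50 mM imidazole, and elute at 250 mM. Finish with gel filtration into 50 mM sodium phosphate and 300 mM NaCl at pH 7.5. Unbound hemin can be removed on these same columns.

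Characterize the product with pyridine hemochromagen and Bradford assays, and include activity per heme, since hemochromagen detects heme wherever it sits. A split comparison is for hydroxylases, other P450 families or unsupplemented cultures. For your supplemented OleTLA, use the incubation from the first batch.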